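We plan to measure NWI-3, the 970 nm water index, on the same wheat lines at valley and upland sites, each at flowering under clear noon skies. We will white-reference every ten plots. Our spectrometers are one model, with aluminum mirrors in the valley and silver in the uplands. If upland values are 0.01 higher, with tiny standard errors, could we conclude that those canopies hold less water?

Most people would first ask about growth stage, but you will sample both sites at flowering. What catches my attention is that the equipment changes along with the thing being compared. Replicates inherit their equipment's bias, so their agreement makes a contrast look safer than it is. With weak cellular daily rhythms, different timing methods can even give significant effects in opposite directions, probably because replicates share a changing waveform.

Your mirrors are the counterpart of the timing method. A 2% error in the ratio of reflectance at 970 and 880 nm would supply your whole 0.01, though an offset could equally be masking a larger difference.

Different optics can shift this index within one spectrometer model, white panel notwithstanding, so your result could not separate site from instrument. Bring the units together and read wet and dry plots simultaneously, matching geometry, panel and smoothing. Convert to one scale using the mean difference, or Deming regression if it varies with the index. Test on reserved plots, and call the uplands drier only if the corrected gap exceeds sampling and calibration uncertainty combined.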